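A geneticist would naturally read extra Neanderthal ancestry in a genome region as a sign that it was beneficial. My reading suggests caution: where recombination is rare, inherited segments stay long, and probably just get detected more readily.

Memory researchers have a similar problem. Calling an altered picture "new" scores as noticing the alteration, but failing to recall the original produces that answer too. Both scores reward something beside their intended target.

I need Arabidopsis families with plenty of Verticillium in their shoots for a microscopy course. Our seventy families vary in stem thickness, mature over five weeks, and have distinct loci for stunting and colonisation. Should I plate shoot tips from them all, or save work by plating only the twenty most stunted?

The shortcut sorts on a proxy that another trait can inflate. Slow development accompanies stunting here, much as long segments accompany detection and forgetting accompanies rejection. But slow families also tend to be less colonised, so I would probably discard some of my best specimens.

Distinct loci do not even make the shortcut a random sample. Retained height and colonisation can correlate at roughly +0.3, probably through development time. I will plate all seventy at first fruit maturity and choose on colonisation itself, using quantitative PCR to separate the heaviest. I will also time maturity in mock plants and multiply its correlations with relative height and colonisation, to estimate how far appearance would mislead in this material.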